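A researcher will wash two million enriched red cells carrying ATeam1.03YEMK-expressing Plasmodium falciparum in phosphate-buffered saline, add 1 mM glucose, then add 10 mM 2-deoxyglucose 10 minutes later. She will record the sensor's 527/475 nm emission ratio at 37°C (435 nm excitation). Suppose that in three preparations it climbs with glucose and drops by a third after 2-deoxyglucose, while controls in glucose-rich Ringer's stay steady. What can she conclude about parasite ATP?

The directions fit the parasite's metabolism. Blood stages depend on glycolysis and store little fuel, so a glucose-free wash should lower ATP and glucose should restore it. A tenfold excess of 2-deoxyglucose then competes for uptake and hexokinase, and consumes ATP as it is phosphorylated. Because only the parasite expresses the sensor, red cell ATP is not read directly, and the steady controls argue against bleaching or drift.

You might wonder whether accumulating ADP or AMP could occupy the sensor and distort the fall. They would have to bind appreciably at around millimolar concentrations, but ATeam's epsilon subunit is strongly selective for ATP in that range. Any residual response to them would also tend to hide a fall, so it would not explain this one.

Acidification deserves more thought, since ATP loss slows the parasite's proton pump and low pH dims the yellow acceptor. A drop from pH 7.3 to around 6.8 might cost roughly a tenth of the ratio. Explaining a full third would probably take a pH near 6.3 or below, which is unlikely in neutral buffer with glycolysis blocked. Acidification may enlarge the response, but here it would itself be a consequence of ATP depletion.

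She can reasonably conclude that parasite cytosolic ATP rises with glucose and falls substantially after 2-deoxyglucose, as expected if glycolysis sustains it. She should report a one-third fall in ratio, since the sensor is nonlinear and has a nonzero baseline. Converting that to an ATP concentration would need calibration at 37°C and matched pH.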